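A density gradient is meant to isolate stellate cells from mouse pancreas. Mesothelial cells from the organ's surface can come along, and because they carry the usual stellate markers, they pass the purity check and contribute their properties to the results. Any marker may likewise include populations that its validation never examined.

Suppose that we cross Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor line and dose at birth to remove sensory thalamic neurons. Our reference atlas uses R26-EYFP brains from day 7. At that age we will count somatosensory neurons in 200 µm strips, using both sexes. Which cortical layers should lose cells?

The atlas, like the purity check, vouches for something it never examined, in this case the newborn brain. Thalamus corresponds to the stellate cells and layer 6 to the mesothelium, so all cortical loss would be blamed on missing input. Expect layer 4 to fall by about a third and layers 2/3 and 5 to hold steady. Also expect to lose half the Tbr1-positive layer 6 neurons, probably through direct killing.

An endpoint reporter cannot exclude ablation, despite permanent recombination: layer 6 is faintly labelled at birth and blank by day 7. Since a lesion cannot be purified afterwards, establish its extent.

1. Map the reporter at birth, treating faint populations as possible targets.
2. Stain for dying cells daily, because the peak on days 5–6 has largely passed by day 7.
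3. Count every layer against toxin-treated Cre-negative littermates.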